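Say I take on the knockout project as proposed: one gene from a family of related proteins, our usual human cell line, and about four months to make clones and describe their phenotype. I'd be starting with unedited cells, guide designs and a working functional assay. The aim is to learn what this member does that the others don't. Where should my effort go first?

I should measure the target and every paralog in our own stock before committing to a design. That means RT-PCR and immunoblots, with an expressing line on each run to prove that the assay works. A few days of this could save the four months.

Being unedited doesn't mean that cells make the whole family. HAP1 can lack FASTKD2 while expressing its five relatives, and results vary among laboratories, so I can't borrow another group's answer for my line either. With a silent target, I'd be studying clones that had lost no protein. With a silent paralog, I'd be describing two absences as one.

For the first case, I'd try another stock or line, or introduce the gene. For the second, I'd try restoration or narrow my claims about compensation to the members present.

Editing can also leave relatives and associated machinery higher or lower, so I'll reserve antibody for the clones and require rescue or an independent clone to back up any difference. I'm putting both rounds of blots on the schedule now.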